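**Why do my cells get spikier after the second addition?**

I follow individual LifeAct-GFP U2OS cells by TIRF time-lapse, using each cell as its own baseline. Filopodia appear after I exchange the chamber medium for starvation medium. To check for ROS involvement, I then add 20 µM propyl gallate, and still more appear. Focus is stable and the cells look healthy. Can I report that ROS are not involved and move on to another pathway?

**Accepted answer**

No, that rise is compatible with ROS dependence. Propyl gallate probably behaves like superoxide dismutase here. Superoxide released outside the cell crosses membranes poorly, and converting it to H₂O₂ delivers more of the molecule that triggers filopodia.

Take the H₂O₂ away instead. Use parallel chambers, since sequential additions confound treatment with time spent starving, and leave out antioxidant antifades. Above all, film two hours of starvation with and without 60 µg/mL catalase. Also film fed chambers with and without 0.2 mM H₂O₂. Then repeat your drug in fed, starved and starved-plus-catalase chambers, with equal ethanol.

For each day's endpoint means, work out (starved − starved with catalase) / (starved − fed). A value near one means almost complete inhibition. Substantial inhibition, together with sprouting in peroxide-treated fed cells, supports extracellular H₂O₂ as the mediator. A value near zero still allows intracellular ROS.

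If catalase also wipes out your extra filopodia, the case gets stronger. Describe the dismutase explanation as tentative, though, because propyl gallate oxidizing in the medium could supply peroxide too.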